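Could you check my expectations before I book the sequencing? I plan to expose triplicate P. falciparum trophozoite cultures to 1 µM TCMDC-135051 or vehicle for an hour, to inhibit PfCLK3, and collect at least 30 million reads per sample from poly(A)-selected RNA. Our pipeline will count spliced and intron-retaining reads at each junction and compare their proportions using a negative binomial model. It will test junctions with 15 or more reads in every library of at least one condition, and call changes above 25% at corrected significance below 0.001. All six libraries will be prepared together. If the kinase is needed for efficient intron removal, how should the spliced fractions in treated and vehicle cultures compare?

I'm thinking first about what junction counting assumes. It was developed largely on animal RNA, and relies on introns being sequenced and mapped reasonably well, and on unspliced molecules reaching the library.

Plasmodium introns are extremely AT-rich, so they amplify and map less well than exons, and A-rich stretches can affect oligo(dT) capture. That could distort absolute retention levels. To reverse the comparison, though, the bias would have to differ between treatments, which is unlikely for the same junction in libraries prepared together. The introns are also short, and 30 million reads is generous for about 5,500 genes, so many junctions should remain testable. Requiring coverage in only one condition helps preserve those that change sharply.

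I also wonder whether poly(A) selection or RNA decay would remove the evidence. They would have to eliminate nearly all newly unspliced RNA, but polyadenylation does not require every intron to be removed, so I expect only partial loss. Meanwhile, existing spliced mRNA will dilute the effect. An hour in actively transcribing trophozoites should still allow substantial replacement of the shorter-lived transcripts, and is too brief for much divergence in stage.

If PfCLK3 is needed for efficient intron removal, I expect lower spliced fractions and more intron retention in treated cultures at many junctions, with significant changes overwhelmingly in that direction. Stable or weakly expressed transcripts may miss the strict thresholds, so the called set will probably understate the effect. I would book the sequencing as planned.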